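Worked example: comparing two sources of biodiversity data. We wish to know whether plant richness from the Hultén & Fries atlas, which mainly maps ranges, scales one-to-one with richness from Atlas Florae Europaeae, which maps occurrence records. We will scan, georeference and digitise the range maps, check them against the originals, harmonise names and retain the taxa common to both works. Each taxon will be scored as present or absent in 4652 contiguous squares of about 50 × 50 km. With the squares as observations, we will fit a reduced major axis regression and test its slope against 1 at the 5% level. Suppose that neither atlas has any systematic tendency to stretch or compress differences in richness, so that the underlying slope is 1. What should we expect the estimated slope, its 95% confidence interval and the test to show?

The reduced major axis slope is the ratio of the two standard deviations of richness, so under your assumption it should be centred near 1. Its conventional standard error is approximately the square root of (1 − r²)/n. With an illustrative correlation of 0.8 and 4652 squares, that is about 0.009, giving a 95% interval of roughly ±0.017.

That calculation treats every square as independent. Smooth richness patterns alone would do little harm if the disagreements between atlases were independent from square to square, but those disagreements will be spatially clustered too. One drawn boundary affects a long run of squares, a polygon fills gaps across a whole region, and recording effort varies by country. Checking the digitising faithfully preserves all these features. They need not favour either atlas on average to push the slope away from 1 in this particular pair of maps.

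Dependence would only have to halve the effective sample size to raise the false rejection rate to about 17%. Here it is probably much stronger. If discrepancies extend over a few hundred kilometres, you might have roughly 100 to 500 effectively independent observations. The true standard error would then be about 0.03 to 0.06, some three to seven times the reported one, and the test would reject a true slope of 1 roughly half to three quarters of the time.

You should therefore expect an estimate near 1, though easily several hundredths away in either direction, with a misleadingly narrow interval that may well exclude 1. The test will declare a difference far more often than 5% of the time, quite possibly more often than not. Keep the slope estimate, but obtain its interval from a spatial block bootstrap, using blocks larger than the correlation range of the residuals and checking sensitivity to block size.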